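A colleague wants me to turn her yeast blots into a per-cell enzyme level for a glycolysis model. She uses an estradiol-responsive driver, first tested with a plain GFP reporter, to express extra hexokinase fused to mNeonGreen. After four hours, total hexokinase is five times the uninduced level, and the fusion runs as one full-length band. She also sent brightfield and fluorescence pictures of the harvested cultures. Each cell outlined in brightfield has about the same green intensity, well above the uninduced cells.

What matters is which molecule is glowing. If these pictures showed only the test reporter, I'd want a hexokinase stain, because a driver can be active everywhere while its other product builds up in just a few cells. Here, though, the fluorescence comes from the intact enzyme fusion. Brightfield would reveal any dark cells, and they are all similarly green. The added protein is evidently shared evenly, so the ordinary reading of her blot holds. I'll tell her to use five times baseline for each cell.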